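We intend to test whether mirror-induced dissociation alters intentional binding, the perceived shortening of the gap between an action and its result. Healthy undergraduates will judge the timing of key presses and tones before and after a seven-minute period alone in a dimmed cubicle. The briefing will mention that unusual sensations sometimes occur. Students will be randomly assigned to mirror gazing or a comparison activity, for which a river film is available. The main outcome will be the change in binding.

**Comparison activity.** Controls will read a factual article on the history of printmaking, with cubicle, lighting, briefing and duration matched. The river film is a poor default because nature video in such surroundings elevates depersonalization/derealization (DPDR) in students with average or high trait dissociation. A control that dissociates too can mask the induction. Video might also blur differences in timing judgments, although that remains unproven. With reading, no DPDR increase is detectable at any trait level.

**Measures.** Trait dissociation will be assessed at a separate, earlier appointment, where the induction cannot affect it. Both arms will complete distinct DPDR and absorption scales directly before and after the activity. We will recruit enough low, average and high scorers to examine each band.

**Pilot.** We will first try mirror, film and article in our cubicle, with enough average and high scorers to reveal an increase. Increases under both controls will send us back to the room and briefing. A clear mirror increase with both controls near baseline would make the film a possible DPDR control. A larger increase with film than article, or an unclear result, will confirm the article.

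**Manipulation check.** We will calculate after-minus-before scores and report the control's own change in each trait band. We will then estimate mirror change minus control change, overall and among high scorers. We expect readers with average or high trait scores to become more absorbed, so reading will not be treated as an absorption-free baseline. It can also reduce self-reported agency in high scorers, so we will not substitute agency ratings for the DPDR check.

**Primary analysis.** We will regress final binding on arm, initial binding and trait score, reporting the arm coefficient with a 95% confidence interval.

**Decision.** We will treat that coefficient as a test of induced dissociation only if DPDR rises more with the mirror than with reading, including among high scorers. Otherwise, we will report that the arms failed to separate.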